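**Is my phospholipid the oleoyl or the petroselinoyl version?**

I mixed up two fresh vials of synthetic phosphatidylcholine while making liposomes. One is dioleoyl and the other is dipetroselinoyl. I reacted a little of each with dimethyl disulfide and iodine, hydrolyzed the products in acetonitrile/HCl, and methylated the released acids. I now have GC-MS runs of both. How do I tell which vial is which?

**Best answer:** Use the standard cleavage between the two carbons carrying sulfur. Find the adduct at m/z 390 in each run. Fragments at 173 and 217 mean oleate, with its double bond at C9. Fragments at 175 and 215 mean petroselinate, with it at C6.

Your hydrolysis would matter if a chain had a hydroxyl next to its double bond, because acid destroys that adduct and leaves mainly isomeric allylic thioethers. Both of your lipids have plain chains with isolated double bonds. Their adducts survive acetonitrile/HCl, so you can trust those pairs.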